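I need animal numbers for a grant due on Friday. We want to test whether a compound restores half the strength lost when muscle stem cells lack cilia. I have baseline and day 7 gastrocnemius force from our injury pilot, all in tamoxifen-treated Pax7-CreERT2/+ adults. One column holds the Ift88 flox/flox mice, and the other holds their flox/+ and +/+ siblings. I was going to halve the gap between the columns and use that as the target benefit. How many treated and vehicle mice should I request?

Split the sibling column by genotype before calculating anything. In your flox/+ mice, the stem cells have lost one Ift88 allele, which can be enough to diminish ciliation and muscle repair. Those animals may be lowering your benchmark for healthy recovery, and your drug target with it.

Express each force as a percentage of that mouse's baseline. Let D be the +/+ mean minus the flox/flox mean. Your target benefit is D/2, so request about 16 × [SD/(D/2)]² knockouts per arm, using the knockout standard deviation. That gives 80% power at 5% significance.

To see what is at stake, imagine that heterozygotes fill two thirds of the column and fall midway between the other genotypes. Your supposed half rescue would really be a one-third rescue, and you would request more than twice the mice you need.

Nobody yet knows the heterozygote deficit precisely, so plot your three genotypes side by side. If you have very few +/+ mice, call the numbers provisional and budget for more. A nonsignificant gap would not make flox/+ mice acceptable substitutes.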